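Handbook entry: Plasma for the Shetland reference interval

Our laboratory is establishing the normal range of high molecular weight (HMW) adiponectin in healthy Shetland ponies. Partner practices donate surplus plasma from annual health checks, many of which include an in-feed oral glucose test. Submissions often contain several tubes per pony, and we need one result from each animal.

1. Confirm when each tube was drawn relative to feeding. Within two hours, the glucose meal typically lifts HMW adiponectin by roughly 20–50%, despite apparently unchanged total adiponectin.
2. Select plasma collected before the meal, after at least three hours without hay or concentrates, so that every donor represents the resting state.
3. Exclude post-test and untimed tubes, because they could shift the interval upward. Responses vary too much for a fixed correction.
4. Print the sampling conditions beside the interval, since a patient's post-test result could look normal despite a low resting concentration.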